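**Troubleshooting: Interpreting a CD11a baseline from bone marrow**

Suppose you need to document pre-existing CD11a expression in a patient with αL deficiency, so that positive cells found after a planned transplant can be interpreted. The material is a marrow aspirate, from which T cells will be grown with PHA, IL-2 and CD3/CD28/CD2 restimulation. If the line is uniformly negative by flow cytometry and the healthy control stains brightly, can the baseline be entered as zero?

Lines grown this way lack detectable surface LFA-1 even when the patient has T cells that have regained it by spontaneous reversion. Such cells, all memory T cells, account for roughly 1–3% of blood mononuclear cells in some patients. Their frequency in marrow may differ, but a false zero could lead you to credit the graft with the patient's own cells.

**Possible cause.** Scattered observations, which fall short of proof, indicate that revertants do not proliferate with PHA or CD3/CD28. Deficient cells have a normal proliferative response to CD3/CD28.

**Main fix.** Take the baseline from marrow and blood mononuclear cells that have never been cultured. Stain for CD11a and T cell subsets, collecting enough events to resolve a small population. Sort any positives and sequence *ITGAL* directly to look for a repaired allele or compensating mutation. Restaining the line cannot substitute for this.

**If you also want to grow the positive cells.** Label unsorted blood mononuclear cells with a division dye and stimulate for five days. Restrict CD11a staining to a day-0 aliquot and the harvested cells, which prevents antibody from altering growth. Within CD4, CD8 or γδ cells, compare division and absolute counts by CD11a status. Ask chiefly whether positives have diluted the dye, as newly activated naive cells contaminate memory gates. If they have, try a sort followed by feeders or IL-7/IL-15, whose benefit here is still unsettled. If only negatives divide, characterize the revertants uncultured.

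**If you need a renewable, matched positive control.** Repair the deficient line with CRISPR-Cas9 and a donor template. Sort on day four, when about 20–30% should be positive, then expand and check ICAM-1 adhesion and migration. Do not assume that these cells reproduce revertant behavior.

**Decision.** Enter the value from uncultured cells. If none are stored, request a new sample before conditioning begins.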